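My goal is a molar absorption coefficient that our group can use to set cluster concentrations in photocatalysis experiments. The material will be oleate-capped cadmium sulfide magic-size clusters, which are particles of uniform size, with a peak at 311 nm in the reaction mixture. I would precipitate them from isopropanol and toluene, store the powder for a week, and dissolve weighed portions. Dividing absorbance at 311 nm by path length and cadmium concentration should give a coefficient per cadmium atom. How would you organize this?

First compare full absorption spectra of the mixture, the new powder and the stored powder, scanning immediately on redispersion. In these clusters, your precipitation sometimes yields ordinary quantum dots, and warming produces a second structure absorbing at 322 nm. Either would put cadmium from another species into your denominator. Outcomes vary among laboratories, so your own spectra must decide. If longer-wavelength absorption beyond both peaks suggests dots, see whether quicker drying helps, or prepare phenylacetate-coated clusters and calibrate those separately, checking again. Calculate the coefficient only from solutions that retain the original peak shape and position.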